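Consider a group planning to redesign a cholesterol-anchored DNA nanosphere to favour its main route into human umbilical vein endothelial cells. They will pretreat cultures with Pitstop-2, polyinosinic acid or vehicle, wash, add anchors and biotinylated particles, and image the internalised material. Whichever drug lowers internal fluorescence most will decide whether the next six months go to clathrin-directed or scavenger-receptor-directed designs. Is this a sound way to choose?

The plan needs another measurement before it can support that investment. In these cells, both pretreatments lower the nanosphere signal on the surface as well as inside, even with anchors. Because uptake depends on how much binds, the drug that gives the dimmest interior need not be the one that most impedes entry.

Stain the fixed cells with one fluorescent streptavidin, then permeabilise and stain with a second colour. Count nuclei, express both signals per cell and per cell area, and compare each colour with its own vehicle control. If a drug leaves fewer or smaller cells, repeat with a lower dose or gentler handling.

Where healthy cells keep their surface signal, read reduced uptake normally. Where they lose it, start by titrating particles or anchors on vehicle-treated cells until the surface levels agree. Only an uptake deficit that persists against this matched control counts towards impaired entry.

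Base the redesign on those remaining deficits. If neither drug leaves one, keep the route unassigned and postpone the choice of design.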